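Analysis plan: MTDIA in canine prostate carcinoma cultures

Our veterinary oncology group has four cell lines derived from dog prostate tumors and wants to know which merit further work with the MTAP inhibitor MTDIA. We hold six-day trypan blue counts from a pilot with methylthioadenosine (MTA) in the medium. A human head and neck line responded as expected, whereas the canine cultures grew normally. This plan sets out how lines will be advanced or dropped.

**Governing rule.** No line will be dropped before completing at least 12 days of treatment with added MTA. In slow responders, the IC50 can fall about a thousandfold, reaching the nanomolar range after a flat first week. The human control cannot tell us how long canine cells need, so the pilot is classed as unresolved.

**Eligibility.** We will confirm that each line expresses MTAP. Deleted lines lack the target and fall outside this plan.

**Treatments.** A wide MTDIA series starting near 1 nM will be crossed with 0, 10 and 20 µM MTA, each with an inhibitor-free control. Supplementation is needed because the cells' own MTA diffuses into the medium. Both supplemented levels will be kept because they can give very different IC50s.

**Maintenance.** Medium, MTDIA and MTA will be replaced every 48 hours. Every four days, we will count viable cells in a small aliquot and transfer the rest to larger vessels so that controls continue dividing.

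**Calculation.** For days 4, 8 and 12, each total count will be divided by the product of the fractions retained at earlier passages. We will then calculate:

Relative growth = corrected treated count / corrected count of the matching MTA-only control.

The absolute IC50 is the dose at which relative growth equals 0.5.

**Stopping.** Treatment will continue past day 12 if the IC50 is still declining. Inconsistent results will be repeated, since intermediate readings can swing widely.

**Reporting.** Each IC50 will carry its duration and MTA concentration. Late responders remain candidates. Only lines that are flat over the entire course may be dropped or serve as negative comparators.

**Limits.** An optional day-4 blot may show increased MTAP, a possible cause of delay, but it will not decide classification. The schedule rests on limited evidence from human prostate cells, so we will establish canine timing by checking when successive IC50s level off.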